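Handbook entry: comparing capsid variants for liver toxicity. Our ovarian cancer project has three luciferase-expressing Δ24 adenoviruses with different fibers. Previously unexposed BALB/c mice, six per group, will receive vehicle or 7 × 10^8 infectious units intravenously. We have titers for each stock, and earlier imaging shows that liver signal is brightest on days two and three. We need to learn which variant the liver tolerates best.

The customary single bleed at peak luciferase signal can miss an injury that has already resolved. Capsid-associated Kupffer cell death comes early, whereas injury linked to viral gene expression comes later and can be severe.

1. Bleed every group, including vehicle, at both 12 and 48–72 hours, because neither time alone establishes safety.
2. Measure ALT and AST for hepatocyte damage, plus LDH as a nonspecific sign of Kupffer cell death. Early ALT may look similar across capsids.
3. Record physical particles, since matched infectious doses can hide unequal capsid loads.
4. Look for lethargy, prostration and bluish extremities at 10–30 minutes, as these pass quickly. Monitor through 72 hours under preset humane endpoints.
5. Analyze each time by one-way ANOVA, using Tukey's test to compare variants. Brightness is an unreliable guide to toxicity.
6. Corroborate with weights and, if possible, Kupffer cell flow cytometry at 12 hours.

Evidence for this timing is thin, and labs disagree about late injury. Check yours against vehicle at 6, 12, 24, 48 and 72 hours.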